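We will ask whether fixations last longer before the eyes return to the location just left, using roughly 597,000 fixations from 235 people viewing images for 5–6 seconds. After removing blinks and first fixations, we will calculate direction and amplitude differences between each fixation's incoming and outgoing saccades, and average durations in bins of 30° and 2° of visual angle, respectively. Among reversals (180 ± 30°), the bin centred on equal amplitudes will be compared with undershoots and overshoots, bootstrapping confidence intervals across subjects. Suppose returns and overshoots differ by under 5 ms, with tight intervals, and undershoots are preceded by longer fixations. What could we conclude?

Your readout responds to anything that delays the next saccade, including the cost of reversing direction and the size of the movement being prepared. Restricting the comparison to reversals holds direction roughly constant. A delay tied to the location just left should then produce a peak at equal amplitudes, with shorter fixations on both sides. Without it, you would expect a flat or sloping profile, which is what you describe.

Could the amplitude trend hide a peak? Undershoots tend to involve small outgoing saccades, which can follow longer fixations. But if durations fall as the outgoing saccade grows, returns should already exceed overshoots, and a return delay would widen that gap. Concealment would need an opposing overshoot cost of nearly the same size, which nothing here suggests.

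Could the bins blur it away? After a 6° saccade, a 30° directional error lands about 3° from the old location, so your return bin includes near misses. That dilutes a narrowly tuned effect, but even a twofold or threefold dilution would leave a delay of several tens of milliseconds visible with your precision.

You could conclude that returns show no appreciable extra delay compared with other reversals in this viewing task: they are within about 5 ms of overshoots and faster than undershoots. This argues against a temporal inhibition of return focused on the previous location. It leaves open a general slowing for reversals, which needs a comparison with forward saccades, and it does not address how often people return.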